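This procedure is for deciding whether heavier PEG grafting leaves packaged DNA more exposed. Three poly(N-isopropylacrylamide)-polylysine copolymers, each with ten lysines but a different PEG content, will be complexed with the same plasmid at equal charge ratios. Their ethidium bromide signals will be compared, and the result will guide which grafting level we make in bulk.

1. Prepare DNA-free wells of each copolymer with dye at every concentration used. Members of this family can weaken ethidium fluorescence by approximately a quarter unaided, so one shared blank might let a background difference pass for a PEG effect.
2. Read them on the same plate as the polyplexes, free plasmid with dye, and dye alone, so that all values are comparable.
3. Subtract each polymer-plus-dye value from dye alone. Judge this gap against the net free-plasmid signal and the polyplex residuals, since your ranking rests on those residuals.
4. Calculate accessibility as (polyplex − its own polymer blank)/(free plasmid − dye alone). This gives each copolymer its own background, though whether it improves accuracy remains open.
5. Run a retardation gel, because fluorescence could also fall through quenching of intercalated dye. Loss of the free band supports binding without verifying the subtraction.
6. Rank the grafting levels using step 4 if the gap matters against either signal. If it matters against neither, rank them using the ordinary dye blank.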